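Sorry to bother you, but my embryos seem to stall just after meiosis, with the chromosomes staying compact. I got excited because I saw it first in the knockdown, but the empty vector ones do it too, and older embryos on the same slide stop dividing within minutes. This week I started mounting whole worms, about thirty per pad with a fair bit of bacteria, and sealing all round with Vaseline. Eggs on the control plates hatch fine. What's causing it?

It's no bother, and this is almost certainly oxygen starvation. Thirty worms plus bacteria quickly use up the oxygen under a sealed coverslip, and embryos respond by arresting with condensed chromosomes. That explains why the controls and older embryos stop too, while eggs on plates hatch.

To confirm it, lift the coverslip on a freshly stalled slide, add a little buffer and let air in. The arrest is reversible, so divisions should resume, usually within half an hour or so.

For your next session, let the worms crawl on an unseeded plate for a few minutes to shed bacteria, then mount three to five on a fresh 2% agarose pad. Leave the edges open, or dab Vaseline on the corners only, and top up with buffer if the pad starts drying. Make each slide just before imaging. For anything after meiosis, you can also dissect embryos into egg buffer, although meiotic embryos are fragile and do better in the mother.

If sparse, unsealed mounts still stall, check your anaesthetic. Azide blocks respiration and causes much the same arrest, so use about 1 mM levamisole instead.

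Set aside this week's sealed slides, since they say nothing either way about your knockdown. Once an empty vector embryo gets through two divisions on time, it deserves another look.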